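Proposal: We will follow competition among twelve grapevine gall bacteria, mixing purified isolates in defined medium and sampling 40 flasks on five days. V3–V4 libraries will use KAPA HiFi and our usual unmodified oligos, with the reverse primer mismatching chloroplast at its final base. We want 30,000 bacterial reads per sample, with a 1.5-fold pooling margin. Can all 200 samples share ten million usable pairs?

Review: This pairs a purposely mispaired primer with an enzyme that removes mispaired bases, which can cancel the primer's discrimination. In gall extracts, that can let chloroplast flood the run. Experience varies among laboratories, so for tissue I would request a phosphorothioate bond between the last two bases, or non-proofreading Taq, and a pilot to check suppression.

Chloroplast can only return if its DNA is in the tube, though, and purified isolates in defined medium supply none. Essentially every read should be bacterial. Ten million divided by 45,000 allows about 222 samples, so keep the present primers and enzyme, and sequence all 200 together.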